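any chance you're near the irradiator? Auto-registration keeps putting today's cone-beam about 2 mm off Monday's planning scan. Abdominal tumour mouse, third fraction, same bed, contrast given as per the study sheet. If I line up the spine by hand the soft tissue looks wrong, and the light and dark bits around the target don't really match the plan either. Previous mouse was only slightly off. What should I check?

I can't come over, but my best bet is that gut gas or bladder filling has moved the soft tissue and is pulling the registration. Don't apply the 2 mm shift yet.

Confirm it's this mouse's plan, then register on nearby spine only. If the bones won't all match, reposition and rescan. If they match but dark pockets and the tumour outline have moved, it's internal motion. If outlines match but brightness differs, check injection timing, a missed tail vein, or contrast left from earlier fractions. If the sheet says Fenestra LC, pancreatic tumours can go from patchy to brightest at the rim over several days, so don't match on bright patches.

If the tumour is clear, align to its whole outline manually and check coverage, kidneys and cord. Otherwise, wake the mouse and ask your physicist about replanning or delaying. Keep feeding and contrast timing consistent next time.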